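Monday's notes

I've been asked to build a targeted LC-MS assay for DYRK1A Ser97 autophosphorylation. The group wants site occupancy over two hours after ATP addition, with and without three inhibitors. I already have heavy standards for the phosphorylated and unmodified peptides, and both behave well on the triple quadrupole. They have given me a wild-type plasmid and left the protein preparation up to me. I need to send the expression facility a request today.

What I need is an empty site that can still be filled. Phosphatase would empty it, but Ser97 is modified during folding, so mature protein would give me a flat time course. So would wild type grown cold, probably because cold also suppresses the activation-loop tyrosine phosphorylation that has to come first. A mass spectrometer can't rescue a reaction that doesn't run.

I'll therefore request the phosphomimetic Y319E, with Y319D in reserve, from a cold-shock vector in E. coli at 6 °C, using 1 mM IPTG for 24 hours. I must spell out the position, since acidic Tyr321 variants aggregate. I want GST and Twin-Strep tags, cold purification and delivery on beads, untreated.

After preincubating with inhibitor, I'll add 100 µM ATP at 37 °C, then quench and digest timed samples. Occupancy is phosphopeptide divided by the sum of both forms, and I'll subtract the no-ATP value.

First I'll verify on my instrument that ATP raises occupancy in the mutant but not wild type. The mimic is probably partial, so any inhibition needs confirming with compound present throughout wild-type cell-free translation.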